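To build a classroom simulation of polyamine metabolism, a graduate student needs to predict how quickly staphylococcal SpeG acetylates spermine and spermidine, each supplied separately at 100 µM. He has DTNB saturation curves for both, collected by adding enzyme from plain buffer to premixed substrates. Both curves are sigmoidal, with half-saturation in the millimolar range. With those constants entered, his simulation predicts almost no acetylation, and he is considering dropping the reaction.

**Question 1. Do these curves justify dropping the reaction?**

They do not, because the enzyme met polyamine only when the clock started. Polyamine also binds between SpeG subunits and seems to prepare the protein for rapid turnover. Without earlier exposure, efficiency can appear around a thousand times lower, and spermine can give a sigmoid that primed enzyme lacks. The simulation inherits both effects. He needs enzyme kept with polyamine throughout, with acetyl-CoA added last.

**Question 2. How should he collect replacement data?**

1. He should make albumin-free buffer from 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100.
2. Tag-cleaved, reductant-free SpeG is diluted to 100 µg/mL with 4 mM of the relevant polyamine and stored in aliquots at −80°C.
3. A 40× stock is made in 0.4 mM polyamine, targeting a final 1 nM monomer for spermine or 2.5 nM for spermidine.
4. One volume joins nineteen volumes of double-strength polyamine, spanning up to 1.5 mM final. The extra 10 µM final from the stock is counted.
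5. Wells containing 50 µL are pre-incubated. He must find the duration by extending it until rates plateau.
6. Each receives 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 and reacts at 22°C for five minutes or less, with time or enzyme trimmed toward 10% consumption.
7. He adds 100 µL of 6 M guanidine-HCl, then 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Matched enzyme-free blanks and thiol standards convert readings at 405–412 nm into product.

**Question 3. What should enter the simulation?**

He should fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), compare with n fixed at 1, scale Vmax to the modeled enzyme concentration, and evaluate at S = 100 µM. With half-saturation, K, expected near 60–70 µM, both reactions would exceed half their maximum. Spermidine may keep n near 2.

Priming may not explain the entire difference, so he should also measure unprimed enzyme under identical conditions. Nobody knows which state dominates in cells, and the simulation should offer both parameter sets, labeled by order of addition.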